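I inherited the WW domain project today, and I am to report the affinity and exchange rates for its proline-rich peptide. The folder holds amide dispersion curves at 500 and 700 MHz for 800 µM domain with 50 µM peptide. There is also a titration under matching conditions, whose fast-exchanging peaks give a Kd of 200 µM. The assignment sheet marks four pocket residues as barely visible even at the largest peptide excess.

Why would those four stay dim? A peptide adds hardly any mass. If incomplete saturation cannot account for it, the complex is probably switching conformations, giving it a large R2. My usual script sets both R2 values equal, so it would lower pB instead. I could get lovely curves, correct |Δω| and a Kd an order of magnitude too high.

So I should supply the population myself. With total protein P and peptide L, S = P + L + Kd = 1050 µM, and pB = [S − √(S² − 4PL)]/(2P) ≈ 0.049. I'll hold that in a Bloch-McConnell fit, giving each residue separate free and bound R2 values at each field and one |Δω| in ppm, with kex shared. Then koff = (1 − pB)kex and kon = koff/Kd. I'll refit at the error limits of Kd and both concentrations.

Recovering 200 µM will prove nothing, since I put it in. What matters is whether large bound R2 values land on those four residues, with shifts intact and χ² no worse. I'll report the old script's koff alongside.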